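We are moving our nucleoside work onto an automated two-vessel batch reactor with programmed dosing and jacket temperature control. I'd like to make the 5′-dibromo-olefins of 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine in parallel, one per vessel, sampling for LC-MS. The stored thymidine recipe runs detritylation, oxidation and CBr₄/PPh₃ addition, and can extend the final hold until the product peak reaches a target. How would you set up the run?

Replace the recipe and disable the extended hold. With their bases unprotected, both uridines give extremely low yields and a highly polar compound, which no extra time or jacket heat will convert.

Charge the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleosides and program N3-benzoylation ahead of detritylation, working up between stages.

1. Dose benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8) in pyridine, and hold for 3–4 hours at room temperature.
2. Run one hour in 3% trichloroacetic acid/dichloromethane with triethylsilane (3.1 equivalents).
3. With shielding in place, hold at 85 °C for two hours with IBX (2.5–2.6 equivalents) in acetonitrile. Pause to cool, filter and co-evaporate with anhydrous acetonitrile.
4. Premix CBr₄ (2 equivalents) and PPh₃ (4) in dry dichloromethane at 0 °C for 30 minutes. Feed the aldehyde dropwise at 0 °C, then hold for two hours at room temperature.

Plan on roughly 50–55% for the final two stages together. The benzoyl is the probable rather than proven reason this works, so keep every setting, including the manual drying pause.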